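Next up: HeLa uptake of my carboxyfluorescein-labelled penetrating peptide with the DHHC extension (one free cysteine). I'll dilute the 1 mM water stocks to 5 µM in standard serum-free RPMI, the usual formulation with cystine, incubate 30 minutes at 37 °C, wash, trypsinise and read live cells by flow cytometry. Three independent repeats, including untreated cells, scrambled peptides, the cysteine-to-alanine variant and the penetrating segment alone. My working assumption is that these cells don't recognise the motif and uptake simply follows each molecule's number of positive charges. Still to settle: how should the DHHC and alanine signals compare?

RPMI contains about 0.2 mM cystine, a roughly 40-fold excess over peptide, so some of the free thiol will probably form a mixed disulfide with cysteine within 30 minutes. The alanine variant cannot do this. Would that separate the signals? The attached cysteine brings one amino and one carboxyl group, leaving net charge essentially unchanged. A peptide dimer would carry twice the charge, but at 5 µM the thiol is far more likely to react with cystine than with another peptide. Swapping cysteine for alanine is also essentially charge-neutral, and both molecules carry the same label. On my assumption, the DHHC and alanine signals should be about equal, within the scatter between repeats.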